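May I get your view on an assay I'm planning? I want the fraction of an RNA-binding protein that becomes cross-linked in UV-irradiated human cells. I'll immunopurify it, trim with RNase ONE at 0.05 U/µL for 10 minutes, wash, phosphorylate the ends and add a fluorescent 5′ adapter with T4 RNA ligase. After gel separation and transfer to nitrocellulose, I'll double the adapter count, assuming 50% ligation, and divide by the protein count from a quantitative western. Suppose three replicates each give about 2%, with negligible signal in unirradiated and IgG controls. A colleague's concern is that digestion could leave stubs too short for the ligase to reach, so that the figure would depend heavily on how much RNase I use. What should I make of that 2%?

Adapter ligation was developed for free RNA, so I first ask what it needs that a protein-bound fragment might lack. It needs a phosphorylatable 5′ end and a few accessible nucleotides. RNase ONE leaves 5′ hydroxyls, which the kinase step handles, so access is the real question.

Your colleague's mechanism is possible, but the nuclease is itself a protein and needs room to cut. The bound protein and cross-link obstruct it, so trimming tends to slow at a protected fragment. T4 RNA ligase also accepts very short donors. Some ends will be buried, but turning 2% into 10% would require only one fragment in ten to ligate. That seems unlikely after a brief, limited digestion. Since each fragment receives one adapter regardless of length, I would expect a fairly broad plateau across RNase doses.

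The assumed 50% efficiency matters more directly. Your observed ratio is 1%, so efficiencies of 75% or 25% would give about 1.3% or 4%. That changes the precision without changing the overall picture. The negative controls support UV-dependent, specific signal, although they cannot calibrate ligation.

I would take 2% as a reasonable estimate of the cross-linked fraction under your irradiation conditions, uncertain by roughly twofold, and would not expect strong RNase dependence near this dose. Testing threefold less and more enzyme would answer your colleague directly. The figure describes cross-linking, and the fraction bound to RNA in the cell could be much higher.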